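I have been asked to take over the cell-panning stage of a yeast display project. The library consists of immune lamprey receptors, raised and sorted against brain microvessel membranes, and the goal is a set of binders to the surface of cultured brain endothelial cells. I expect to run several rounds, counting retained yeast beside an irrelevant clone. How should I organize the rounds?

I should subtract on the target cells' own matrix in every round, beginning with the first, and follow recovery on both matrix and cells. Libraries with this history can initially be recovered about threefold better on matrix. My irrelevant clone would miss that, because outperforming it says nothing about which part of the well the pool binds.

For matrix, I'll treat roughly 90% confluent cultures with 5% dextran sulfate (about 500 kDa) for 4–6 days, remove the cells without enzymes, and check that the deposit remains. Panning happens at 4°C, after both plates have had 30 minutes in PBS with 1% BSA. Induced yeast, at about 0.85 × 10⁶ per cm², rock on matrix for two hours. The unbound ones, collected in two washes, go directly onto ordinary confluent cells for two more. Three washes precede recovery.

Three rounds can produce a better than tenfold preference for cells, although simply selecting on cells may do much of the work. I'll subtract throughout and judge progress by the fraction of input that each surface retains.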